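A structure can pass inspection while failing a requirement that the inspection never tests. In ageing flight-impaired flies, nerve branches often persist or lengthen as their synapses decay. The usual stain shows only nerve membrane, so measuring branches makes a declining connection seem sound.

Similarly, a filament-forming enzyme with an altered contact surface can give normal native gel bands, although cryo-electron microscopy finds mainly separate dimers. Its contacts possibly withstand the gel but not dilution or freezing. Both inspections overrate what is there.

**Exercise**

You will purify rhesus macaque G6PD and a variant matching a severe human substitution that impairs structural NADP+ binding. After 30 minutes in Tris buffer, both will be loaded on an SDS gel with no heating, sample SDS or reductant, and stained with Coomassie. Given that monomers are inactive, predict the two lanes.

**Solution**

The question invites you to equate holding together with working, but an assembly can survive the loss of its function. The dimer band resembles the persistent branch and the reassuring native gel, while catalysis goes untested. If you assign the stronger dimer to the healthier protein, you may get the lanes backwards.

The specific prediction has to be borrowed from human G6PD. There, wild type gives about 70% monomer, and severe variants can retain more dimer, which is dysfunctional and migrates slowly, probably owing to distortion. Suspect the same in macaque, remembering that even the human results differ among laboratories.

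To check, establish your own Coomassie baseline with wild type over three independent runs. Quantify every dimer-region band separately as a fraction of monomer plus dimers. Interpret excess slow dimer as a likely defect, and test whether that protein's specific activity is low.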